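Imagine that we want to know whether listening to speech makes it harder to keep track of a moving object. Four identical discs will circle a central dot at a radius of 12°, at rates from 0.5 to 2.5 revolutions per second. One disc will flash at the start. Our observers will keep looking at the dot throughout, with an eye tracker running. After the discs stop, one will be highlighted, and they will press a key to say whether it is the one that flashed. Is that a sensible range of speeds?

A wide orbit, fast targets and an eye tracker may remind you of a problem. When people make a speeded saccade to a revolving target, their eyes land inside the orbit. At this radius, they lose about a quarter of the amplitude at half a revolution per second, and nearly half at two. If landing points were our measure, we would pilot a ceiling near 20 degrees of visual angle per second against stationary trials, and analyse direction separately.

But look at what our observers actually do. Their eyes stay on the dot, they follow the disc with attention, and they answer with a finger. There is no saccade to fall short. The eye tracker is only there to confirm fixation. Our guide is therefore the attentional tracking limit, usually around two revolutions per second, and we can design the experiment in the ordinary way.

First, choose several rates spanning that limit. We need slow trials on which people nearly always succeed and fast ones on which they struggle, so the proposed range is a reasonable start.

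Second, present the same rates with and without speech, shuffling the rates and balancing the order of the listening conditions. Highlight the original disc on half the trials, so that guessing yields fifty per cent correct.

Third, exclude trials on which gaze leaves the fixation window, using a rule set beforehand. Someone who follows the disc with their eyes is doing a different task.

Fourth, fit proportion correct against revolution rate for each person and condition, and read off the rate that gives seventy-five per cent correct. Compare those thresholds within observers.

Notice what a 20°/s ceiling would cost us. It would hold the discs to about a quarter of a revolution per second, far below the limit we want to measure. So we keep the planned speeds and compare the key-press thresholds.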